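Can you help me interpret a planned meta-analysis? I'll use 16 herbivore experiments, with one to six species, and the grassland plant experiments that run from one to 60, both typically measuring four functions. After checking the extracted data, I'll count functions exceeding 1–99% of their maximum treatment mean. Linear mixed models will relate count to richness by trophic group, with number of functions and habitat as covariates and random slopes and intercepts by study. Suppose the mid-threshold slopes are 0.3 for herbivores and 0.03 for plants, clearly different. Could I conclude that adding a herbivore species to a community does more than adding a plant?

Let's put ourselves in the place of the species being added. As a grazer, we arrive in a tank or cage holding at most five other species. Through the day we find food that nobody else is eating and surfaces that nobody has cleared, so our feeding changes what gets measured. As the second or third plant in a plot, we have much the same experience, with spare light in the morning and untapped water and nitrogen below. As the fortieth plant, we are shaded from sunrise, and wherever our roots go, a similar neighbour is already there. We add very little by harvest.

Now let's draw what the model sees. The herbivore line covers only the steep beginning of a curve, while the plant line averages that beginning with a long plateau. The count also has a ceiling of about four functions. A slope of 0.3 sustained from one to 60 species would require almost 18 extra functions, so the widest plant experiments could never show it. Random slopes and the habitat covariate don't put the groups on a common richness range.

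Is that enough to explain a tenfold gap? The herbivores gain 0.3 times five, or 1.5 functions, and the plants gain 0.03 times 59, or about 1.8. If we give both groups an identical curve, adding 0.6 functions per doubling, we get average gains of roughly 0.3 per species up to six and 0.06 up to 60. A fitted line or an earlier plateau could bring the latter lower still. Range alone can therefore produce most or all of the difference.

So we can't conclude that an added herbivore does more. We should refit both groups over their shared range of one to six species, and compare slopes on log richness as a check. We should expect the gap to shrink sharply, and possibly vanish. Only a difference that remains at matched richness would support the claim.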